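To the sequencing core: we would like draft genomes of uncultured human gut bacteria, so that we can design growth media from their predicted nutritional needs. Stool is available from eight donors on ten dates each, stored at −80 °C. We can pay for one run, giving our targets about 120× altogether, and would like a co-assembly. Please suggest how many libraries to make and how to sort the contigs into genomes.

Thank you for the details. One run holds the same number of reads however many ways we slice it, so more measurements mean fewer events in each. Approximations that serve well for large counts can fail for small ones: on a log scale, a chance gap between none and two can look like a major change.

Eighty libraries would get 1.5× apiece. Software that groups contigs by transformed coverage could then separate pieces of one chromosome. A lost biosynthetic operon would look like a nutritional requirement, and a foreign one could persuade you to omit an essential supplement.

Spreading reads this thinly can make coverage-based binners less accurate, so we suggest either of two pairings. One is 16 libraries, two per donor, at 7.5×, mapped individually and binned with CONCOCT. The other is all 80 with MetaGen, whose multinomial model of raw counts can gain from additional samples.

Sixteen is only a starting point, and experience elsewhere is mixed. Before submitting tubes, please simulate both designs at 120× and see which recovers the known genomes with better precision and recall.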